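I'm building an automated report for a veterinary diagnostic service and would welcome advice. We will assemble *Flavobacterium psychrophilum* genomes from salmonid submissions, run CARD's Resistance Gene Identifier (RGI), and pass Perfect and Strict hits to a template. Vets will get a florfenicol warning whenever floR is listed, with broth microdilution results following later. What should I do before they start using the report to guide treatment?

The rows feeding your template are made by aligning predicted proteins to CARD and grading each against a gene-specific bitscore cutoff. Everything under the cutoff is called Loose, whether it is nearly identical or barely related. Resistant *F. psychrophilum* can carry a full-length floR variant with 99% identity that misses the cutoff of 750 by about 1% in the online RGI of 2023–2024. Unless nudged to Strict, that hit never reaches a template like yours, and the vet sees no warning. The variant is probably responsible for its carriers' high-level resistance.

I would proceed in this order.

1. Test the whole pipeline on a public assembly carrying the 413-amino-acid variant. This matters most. If the warning appears, your settings and database are adequate for that variant.
2. Put the same assembly through `rgi main` with `--include_loose` and through ResFinder. If these find floR and your usual run does not, your settings are concealing it.
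3. In that event, try admitting Loose hits through a filter, initially at least 80% protein identity and 80–120% of the reference length. Without filtering, each report would gain about a hundred matches under 70% identity.
4. Require the alignment to extend over most of the reference. Show the reviewer its bitscore beside the cutoff, so that a near miss is obvious.
5. Run ResFinder on each submission and accept imperfect matches for review. Demanding a perfect match would lose this variant again.
6. Reconcile the calls with the microdilution results as they arrive. Detection by two programs does not demonstrate function, and this species can show mildly reduced susceptibility with no floR found by either. Have negative reports say "floR not detected; susceptibility result pending".

Repeat the carrier test whenever you update the software or database, and release the report to vets only once that carrier triggers the warning.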